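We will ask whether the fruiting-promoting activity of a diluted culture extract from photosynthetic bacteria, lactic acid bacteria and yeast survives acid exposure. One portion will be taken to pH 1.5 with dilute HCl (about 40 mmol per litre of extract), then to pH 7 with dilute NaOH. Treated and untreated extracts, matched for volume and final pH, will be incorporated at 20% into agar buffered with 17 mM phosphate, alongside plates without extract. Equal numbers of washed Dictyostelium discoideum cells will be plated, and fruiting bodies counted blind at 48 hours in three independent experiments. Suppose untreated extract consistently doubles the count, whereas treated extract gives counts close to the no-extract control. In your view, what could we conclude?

Acidifying and neutralising leaves about 40 mM extra NaCl in the treated extract, which matching volume and pH does not remove. Could that salt suppress fruiting and mimic a loss of activity? At 20% incorporation, the plates gain only about 8 mM NaCl, on top of a phosphate buffer already supplying roughly 20 mM monovalent cations. Dictyostelium develops well across this range, and standard development solutions commonly contain 10 to 20 mM added salt. To explain the result, this modest addition would have to halve the count, cancelling the extract's benefit almost exactly. That is implausible.

The straightforward interpretation therefore stands. With equal cell numbers, blind counting and agreement across three independent experiments, you could conclude that the extract promotes fruiting body formation and that most or all of this activity is lost after exposure to pH 1.5 and neutralisation. The activity is acid-labile under the conditions tested, and returning to pH 7 does not restore it. Report each experiment's counts relative to the no-extract control, along with the duration and temperature of acid exposure.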